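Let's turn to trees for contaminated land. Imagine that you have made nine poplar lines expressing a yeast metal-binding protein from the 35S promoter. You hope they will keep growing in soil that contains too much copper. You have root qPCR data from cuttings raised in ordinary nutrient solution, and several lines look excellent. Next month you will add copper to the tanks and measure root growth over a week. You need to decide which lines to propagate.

Measure the transgene in roots with and without excess copper, and propagate the lines that express it best with the copper present. That is the decision that matters most today.

Why won't your existing numbers do? We call 35S constitutive, but stress can change how actively it is transcribed and how long the RNA lasts. Your best line could lose most of its message in the treatment tank. You would see stunted roots and blame a protein that was barely being made.

Here is the procedure. First, put all nine lines and untransformed poplar into both solutions, with three or more independent root pools for each combination. Use the copper dose and cutting age planned for the growth test, and harvest during the week you would score. Copper slows development, so consider a short exposure of stage-matched cuttings too.

Second, check that copper leaves your reference genes steady. Take the transgene Ct minus their average Ct, and call that ΔCt.

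Third, work out the fraction retained, which is 2^−(copper ΔCt − control ΔCt). One means no change. Believe a decrease only when it stands out from your biological variation.

Fourth, sort by copper ΔCt, smallest first, and show retention next to root growth.

What if expression sinks? If one line does it, suspect its insertion and move on. If several independent lines do, suspect the construct, and remember that poor tolerance now settles nothing. Try an unrelated reporter between the same promoter and terminator. Should that stay level, look for matches between your transcript and any stress-induced poplar microRNA. Remove candidate sites without changing the protein, make fresh lines, and test them beside the originals and wild type in both solutions. Ask whether the RNA persists and growth follows it.

I can't tell you how common this is. The evidence is narrow, concerns salt, and leaves the microRNA explanation unconfirmed. So measure your own roots before you rebuild anything.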